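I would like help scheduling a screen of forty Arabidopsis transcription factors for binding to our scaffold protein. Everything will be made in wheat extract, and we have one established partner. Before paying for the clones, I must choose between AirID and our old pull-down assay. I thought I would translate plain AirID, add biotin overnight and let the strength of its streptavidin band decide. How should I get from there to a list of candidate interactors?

Change that first decision point, or you may abandon AirID for no reason. In wheat extract the unfused enzyme produces no visible biotin band on itself, even when it is working.

Begin by purifying some and supplying an AviTag protein that has no biotin yet and runs at another size. Try 2 µM enzyme with 1 µM substrate, 25 µM biotin, 5.5 mM magnesium chloride and 1 µM ATP for half an hour at 37 °C. Increase that very low ATP if the signal is poor. Substrate labelling that is absent without enzyme establishes catalysis, and no more.

Next, fuse AirID to your scaffold and test the established partner, making sure their bands separate. A reasonable procedure, though not demonstrably the best, is to combine 5 µL of each translation for an hour at 26 °C, then label for three hours in 15 µL with 500 nM biotin. Include unfused AirID and a non-binder.

In the screen, list proteins labelled above those controls, without treating negatives as proof of no binding. Order the clones once your established partner passes.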